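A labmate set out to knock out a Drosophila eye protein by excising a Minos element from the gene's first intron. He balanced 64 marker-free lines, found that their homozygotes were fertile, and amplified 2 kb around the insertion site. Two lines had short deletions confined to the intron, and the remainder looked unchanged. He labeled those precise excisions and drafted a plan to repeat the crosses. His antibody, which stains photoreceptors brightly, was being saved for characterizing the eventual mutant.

Keeping only deletions that reach an exon is standard practice, but it overlooks lesions too small or too distant for the PCR to reveal. A fully excised line with intact exons may still lack protein, and fertility does not exclude a null.

He should use the antibody now, on all 64 lines. After verifying loss of signal in a known null, he should process homozygous eyes together with positive and null controls. With S defined as background-subtracted intensity in unsaturated images, residual protein signal is (S_line − S_null)/(S_control − S_null).

Lines consistently below the spread of positive controls go into complementation crosses with a deficiency, scored against matching heterozygotes, followed by cDNA rescue. Confirmed alleles then need sequencing through all exons and introns, compared with the parental chromosome and a normally staining precise excision. A tiny intronic change is no reason to reject one, although its causality remains unproven.

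Only one such allele has been characterized, so the yield is unpredictable. Until he has stained them, however, his “precise” lines should be neither discarded nor used as controls.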